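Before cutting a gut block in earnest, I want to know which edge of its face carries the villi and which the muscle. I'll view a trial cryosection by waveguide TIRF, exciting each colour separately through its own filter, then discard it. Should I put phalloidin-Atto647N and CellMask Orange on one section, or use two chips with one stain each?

Bleed-through should be slight with separate excitation and filters.

Sharing a section does raise another issue, since paired labels can leave deposits that surface imaging shows strongly. Phalloidin with CellMask does this on waveguides, giving bright spots that phalloidin alone doesn't, for reasons unknown. To mislead you, though, the spots must enter the measurement, as they do in actin counts or intensities.

You are only asking which way round the tissue lies. Spots may well appear, but they cannot move a row of villi to the opposite edge. Use one section, with phalloidin at about 1:100 and CellMask at 1:2,000 for 15 minutes. Wash twice, find the villi, and orient your block.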